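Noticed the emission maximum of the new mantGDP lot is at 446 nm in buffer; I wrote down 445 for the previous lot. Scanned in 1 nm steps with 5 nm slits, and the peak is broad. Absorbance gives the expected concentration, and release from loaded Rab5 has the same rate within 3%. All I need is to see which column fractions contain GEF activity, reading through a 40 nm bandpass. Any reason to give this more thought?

No, go ahead with the new lot. A 1 nm difference is a single scan step on a broad peak, where a little noise easily moves the highest point, and it will make no practical difference through a 40 nm bandpass. The matching release rate from Rab5 is the check that matters, and you have already done it.

For the screen, use your usual excess of unlabelled nucleotide and compare each fraction's release rate with a column buffer control. An EDTA-treated sample is a handy way to show what complete release looks like.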